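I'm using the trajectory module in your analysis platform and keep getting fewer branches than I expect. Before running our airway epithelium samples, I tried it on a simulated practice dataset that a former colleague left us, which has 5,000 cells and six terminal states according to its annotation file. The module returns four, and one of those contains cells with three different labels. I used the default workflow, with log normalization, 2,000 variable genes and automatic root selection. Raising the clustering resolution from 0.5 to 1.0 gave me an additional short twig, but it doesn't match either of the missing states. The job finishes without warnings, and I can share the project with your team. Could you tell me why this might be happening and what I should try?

Most likely, three simulated states look so similar after preprocessing that the module merges them, which would explain both missing branches. Higher resolution probably just split noise, so return it to 0.5.

Subset the mixed branch, recompute variable genes and PCA, and color by label. If the states separate, rerun the full dataset with those genes added and, if adjustable, 30 to 50 PCs and less branch pruning. Also set the root manually, since a root in a terminal state can hide that endpoint.

If they stay mixed and have no distinguishing markers, the simulation may not support six states, or the annotation may be mismatched, so check cell IDs and try a better separated dataset. Check which simulator was used too, since Splatter's paths mode can leave branches overlapping in larger trees. If they separate but still share a branch, please share the project and annotation file with us.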